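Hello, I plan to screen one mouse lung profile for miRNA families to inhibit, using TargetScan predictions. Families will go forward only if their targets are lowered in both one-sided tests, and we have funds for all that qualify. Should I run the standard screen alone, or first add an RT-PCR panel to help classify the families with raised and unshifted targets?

You are judging repressors by their effects, and such a scale tends to go flat once there is too little repressor to act. That probably explains why, within a profile, miRNAs with raised targets are not detectably scarcer than those with unshifted targets. Long, GC-poor 3′UTRs may also contribute to the rise.

This may well happen in your lung data, but it misleads only when a decision rests on separating those two groups. Your rule excludes both, so no rearrangement between them can change your list.

Run the standard screen alone. Take families with p < 0.1 in the Wilcoxon and Welch tests forward to inhibition as candidates.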